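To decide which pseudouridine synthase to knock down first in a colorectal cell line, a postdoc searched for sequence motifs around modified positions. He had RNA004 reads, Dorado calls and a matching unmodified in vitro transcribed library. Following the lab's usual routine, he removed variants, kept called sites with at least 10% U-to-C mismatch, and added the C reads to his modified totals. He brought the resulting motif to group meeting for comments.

His motif may describe where the basecaller stumbles. RNA004 leaves many real pseudouridines almost free of mismatch, so his filter selects a skewed subset, while added Cs may reflect mismapping. He should drop both steps. At sites with at least 20 reference-matching, classified reads, he should subtract the control's rate for the centred 9-mer from Dorado's modified fraction, keep scores reaching 20%, and repeat the search. Only independently supported sites deserve high confidence. Because laboratories disagree on this behaviour, he should check the leading motif with modified and unmodified oligonucleotides.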